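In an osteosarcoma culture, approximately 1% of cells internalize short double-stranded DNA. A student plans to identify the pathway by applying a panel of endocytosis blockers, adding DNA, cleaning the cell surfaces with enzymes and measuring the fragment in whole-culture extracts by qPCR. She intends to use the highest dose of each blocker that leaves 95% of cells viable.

**1. Why does the 1% figure stand out?**

Her viability rule permits damaged cells to outnumber competent cells fivefold. DNA leaking into them can escape surface digestion and overwhelm even total inhibition.

**2. How should she choose doses instead?**

Leakage adds about kd/f to the treated-to-control ratio, so this must stay well below the reduction she seeks. She obtains f, the competent fraction, by confocal imaging of protease-stripped cells given fluorescent DNA. Impermeant dye during exposure gives d, the newly leaky fraction, and leaky-to-competent probe brightness gives k. She should titrate several blockers per pathway in these particular cells, distrusting rising positive counts or fluorescence in unrelated channels. Unavoidable leakage calls for different drugs or sorting intact cells.

**3. When can she name the pathway?**

Independent blockers must repeatedly lower the fragment, measured against a genomic reference after DNase and then proteinase K, and compared with cell counts. A large increase leaves that pathway untested. Because the leakage estimate is unvalidated, she should see whether excluding dye-positive cells changes her answer.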